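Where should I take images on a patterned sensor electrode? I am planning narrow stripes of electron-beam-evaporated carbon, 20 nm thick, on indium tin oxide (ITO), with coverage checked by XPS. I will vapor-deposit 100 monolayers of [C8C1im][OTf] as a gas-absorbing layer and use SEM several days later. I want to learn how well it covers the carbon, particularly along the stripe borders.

Narrow stripes put much of your carbon near an edge, and edges are where it detaches with this liquid at this dose. Droplets then lie on formerly coated ground, whatever the initial XPS showed. This is seen in SEM but has not been quantified, so I cannot give you a safe margin.

Image borders and centers at high magnification after dosing. Compare them with dosed bare ITO and with undosed stripes handled identically. Look for ITO texture, and confirm suspected loss by AFM step heights. Exclude edges and damaged areas from any claim about wetting carbon. Away from edges, expect complete spreading on a surface you can reasonably call carbon.

Why does the carbon come away? The cause is not known. The liquid might partly dissolve, displace or lift it, or release a coating that was poorly attached.

If dosed and undosed stripes both show damage, fix the fabrication or handling. If only dosed stripes do, lower the dose and reimage before committing to this sensor design.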